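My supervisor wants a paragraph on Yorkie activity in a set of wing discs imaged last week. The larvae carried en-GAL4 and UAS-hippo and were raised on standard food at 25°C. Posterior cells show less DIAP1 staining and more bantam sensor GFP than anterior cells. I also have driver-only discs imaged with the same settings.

Can I take these two targets at face value? They become ambiguous when TOR is hyperactivated, as with Rheb expression or Tsc1 loss, because both can then fall while Yorkie's transcriptional output holds. Here the transgene is hippo. It acts through Warts to inhibit Yorkie, and DIAP1 and bantam remain useful readouts for that direct manipulation. The ordinary interpretation applies.

I will outline comparable anterior and posterior pouch regions, avoid fragmented cells, subtract background and calculate a posterior-to-anterior ratio for each marker. Then I will compare those ratios with the driver-only ones, counting each disc as one observation. I must remember that bantam represses its sensor, so more GFP means less bantam activity.

Provided the measurements bear out the images, my paragraph will say that Hippo overexpression reduced Yorkie activity, as shown by lower DIAP1 protein and lower bantam activity. The existing images are enough for that, and I can write it this afternoon.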